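**When one signal has several possible owners**

A hasty reader of a pulsed-field gel counts one plasmid per band. However, a circular plasmid opened by a nuclease can migrate with a linear one of similar size, and the count comes out low. Probes specific to each sequence tell them apart. In general, molecules that coincide in one property must be distinguished through another.

**Worked case**

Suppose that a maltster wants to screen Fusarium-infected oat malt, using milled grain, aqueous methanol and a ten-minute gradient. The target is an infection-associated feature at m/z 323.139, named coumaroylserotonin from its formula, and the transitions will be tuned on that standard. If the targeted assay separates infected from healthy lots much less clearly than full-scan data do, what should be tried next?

The formula, like the band, may have more than one owner. Product ions act as the specific probes, and a probe made for one occupant can overlook another. If an isomer carries the infection response, the assay will understate the difference, and a useful marker may be abandoned.

That is a real risk in beer from F. culmorum-infected barley malt, where this feature yields cinnamoyl at 131.05 instead of coumaroyl at 147.04, with the extra oxygen on the amine half. Oats may differ, so acquire the oat feature's own spectrum and subtract its acyl ion from the precursor. An ion at 131.049 with a loss of 192.090 indicates the cinnamoyl form, while 147.044 with 176.095 fits coumaroylserotonin. Spike in the standard to see whether it elutes separately. If cinnamoyl is found, optimize 323.1 → 131.05 on infected oat extract, and check that it coelutes with the feature and restores the contrast with healthy lots.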